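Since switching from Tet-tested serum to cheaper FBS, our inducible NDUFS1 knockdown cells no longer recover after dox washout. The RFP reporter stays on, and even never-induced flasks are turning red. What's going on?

Your new FBS almost certainly contains tetracyclines. Residues from treated cattle can be enough to activate a Tet-On system, so every feed is inducing the cells. That explains both the failed washout and the red flasks that never saw dox.

1. Go back to Tet-tested serum, making up a fresh bottle of medium. Use it for quenching trypsin and freezing too.
2. Thaw a vial frozen before the switch. Prolonged NDUFS1 knockdown can select for cells that have adapted or escaped, so I wouldn't trust the current cultures even if they lose their colour.
3. Confirm the cause by splitting the thawed cells into Tet-tested serum, the cheaper serum, and Tet-tested serum plus dox. Check RFP after 48 to 72 hours, ideally by flow. Only the first should stay dark.
4. Before restarting experiments, check that uninduced NDUFS1 protein matches your control line, and flag data collected since the switch, because the no-dox controls were probably partly knocked down.

If both no-dox conditions stay dark in freshly made medium, dox probably got into a shared bottle, so discard the opened reagents.

If you have no earlier vial, wash three times, replate onto fresh plastic in Tet-tested medium, and change it again the next day. Allow one to two weeks, since RFP is stable and complex I takes time to rebuild. NDUFS1 mRNA will show recovery sooner. Should a red population persist, sort the negative cells and check that they still induce.

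To save money, ask for samples of several ordinary FBS lots, run the same RFP test, and reserve one that stays dark. Many untested lots are fine.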